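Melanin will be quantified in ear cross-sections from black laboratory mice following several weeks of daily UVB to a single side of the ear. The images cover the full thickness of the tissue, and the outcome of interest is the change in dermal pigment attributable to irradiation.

We will compare the exposed dermis, the shaded dermis and their sum with the same regions in matched, sham-irradiated mice processed alongside. Each result will be a treated-to-sham ratio of melanin area per millimeter, averaged by animal, with a confidence interval. The shaded side is an unsafe reference because, in C57BL/6J mice, its dermal melanin can sink below normal while the total holds roughly steady, exaggerating the apparent increase. Evidence for this is narrow, so we will check that side against shams. Only a higher sum will count as net gain.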